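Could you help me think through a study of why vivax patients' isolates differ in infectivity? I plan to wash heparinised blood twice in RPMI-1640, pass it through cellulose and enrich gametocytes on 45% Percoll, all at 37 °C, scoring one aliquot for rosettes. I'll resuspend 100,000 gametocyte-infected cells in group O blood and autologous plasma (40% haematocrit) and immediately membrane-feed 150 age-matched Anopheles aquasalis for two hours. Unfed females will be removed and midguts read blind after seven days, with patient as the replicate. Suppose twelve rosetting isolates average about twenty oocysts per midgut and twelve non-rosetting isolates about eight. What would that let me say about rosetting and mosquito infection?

Let's start with what the preparation could do to the gametocytes. Washing, cellulose and Percoll may cost some infectivity, but we keep everything at 37 °C, which guards against premature activation, and we feed immediately. Every isolate gets the same treatment, so a general loss lowers both means. To manufacture twenty versus eight, processing would have to cost non-rosetting isolates an extra 60% of their infectivity. We have no good reason to expect that, and both groups still infect well. If anything, Percoll should lose dense rosettes, blunting the contrast.

Next we ask what travels with each isolate. We have fixed gametocyte number and haematocrit, but maturity, sex ratio and autologous plasma still vary. Plasma antibodies can change oocyst counts severalfold, and plasma also influences rosetting. These are real parts of a patient's infectivity, so they limit the explanation we can offer without undoing the comparison.

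Provided the difference holds across patients, we can say that rosetting isolates produced about 2.5 times as many oocysts in An. aquasalis at equal gametocyte input in autologous plasma. That is a sound association. To say that rosettes cause it, we would split isolates and compare intact with disrupted rosettes in the same plasma.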